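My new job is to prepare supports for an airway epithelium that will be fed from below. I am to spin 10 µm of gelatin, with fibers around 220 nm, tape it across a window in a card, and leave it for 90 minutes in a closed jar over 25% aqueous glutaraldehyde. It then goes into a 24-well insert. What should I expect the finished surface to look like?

The tempting answer is the same mesh, made insoluble. But this step asks a soluble structure to hold still in the presence of its solvent while a reaction catches up. Softened strands tend to merge wherever they touch, since that reduces their surface area, and the reaction then makes the new shape permanent.

The jar will be full of water vapor, and the card does nothing about that. I should expect that fibers may thicken and join, possibly into a sheet, which would restrict feeding from below. Diluting the glutaraldehyde is no escape, since gelatin treated over 15% lasts a day at most.

I will change what lies under the gelatin. First I will spin about 175 µm of polyvinylpyrrolidone (PVP), from a 10% w/v solution in ethanol, then add the gelatin and store the stack in a desiccator. After the same 90 minutes in the hood, I expect distinct, unthickened fibers on top and a film below. That film is normal: the PVP collapses, probably by taking water that would otherwise soften the gelatin. The benefit hasn't been quantified, so I will image both faces alongside a bare mat. Then I will clamp the brittle stack without bending it, soak away the PVP, quench for four hours in 2 M glycine, and wash.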